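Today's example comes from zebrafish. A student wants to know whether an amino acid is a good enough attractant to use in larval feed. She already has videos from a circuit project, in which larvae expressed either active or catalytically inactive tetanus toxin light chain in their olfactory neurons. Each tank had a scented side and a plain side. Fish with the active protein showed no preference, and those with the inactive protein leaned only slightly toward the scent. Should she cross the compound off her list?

She should wait, because every fish she filmed was making a foreign protein in the very cells that detect the scent. In fruit flies, even the inactive toxin can blunt attraction, giving scores between those of non-expressing and silenced animals. The cause is unproven, and we cannot assume that fish behave alike. She can, however, check.

She needs siblings that express neither protein. She should use them to build a dose-response curve, choose a concentration, and then test them alongside both expressing groups. For each tank, she subtracts time on the plain side from time on the scented side and divides by total time. Tanks are her replicates.

The non-expressing mean is the number that bears on feed. Next she compares all three pairs of groups with Tukey intervals. Non-expressing minus active gives the total deficit, non-expressing minus inactive gives the loss without cleavage, and inactive minus active gives the added effect of synaptic block, assuming similar expression.

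Remember that a faint response in her existing videos could come from a good attractant offered to impaired fish.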